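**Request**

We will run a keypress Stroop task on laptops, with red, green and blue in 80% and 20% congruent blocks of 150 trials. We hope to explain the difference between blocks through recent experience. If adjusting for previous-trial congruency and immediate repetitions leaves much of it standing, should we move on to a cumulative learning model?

**Reply**

Your blocks differ in more than one thing that affects speed, and an unmeasured influence gets attributed to whatever you meant to measure. Mice with spinal compression can walk worse despite better motor capacity, probably because pain makes them guard their steps.

In your mostly congruent blocks, congruent words usually need the same key as when last seen. That advantage enlarges the interaction and could pass for accumulated learning.

A word can retrieve its last response across intervening trials, which your covariates miss. This can explain the whole effect, although findings vary between labs, so check yours first. Before exclusions, trace each word to its latest occurrence in the block, code response match as ±0.5, and refit without first appearances. If the interaction goes, one remembered episode suffices.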